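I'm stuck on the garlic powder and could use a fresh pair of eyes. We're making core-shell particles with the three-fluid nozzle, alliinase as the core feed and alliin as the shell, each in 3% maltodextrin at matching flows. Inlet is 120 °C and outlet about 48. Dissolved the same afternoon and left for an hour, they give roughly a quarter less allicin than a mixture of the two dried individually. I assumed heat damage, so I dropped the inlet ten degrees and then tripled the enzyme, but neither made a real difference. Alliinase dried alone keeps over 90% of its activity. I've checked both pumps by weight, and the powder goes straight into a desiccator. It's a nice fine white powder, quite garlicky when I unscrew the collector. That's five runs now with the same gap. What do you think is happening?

Your alliin is most likely reacting inside the dryer, and having the enzyme in the core makes that worse. The garlicky collector is the clue, since alliin itself is odourless. The feeds can mix while the droplet is wet, and the allicin formed then evaporates or degrades. Extra enzyme can't replace spent substrate.

For the next run, swap the feeds so alliin is inside and alliinase outside. That could close most of your gap. The likely reason is that small alliin molecules diffuse into the core, which stays wet longest, while the bulky enzyme, fed outside, stays near the surface and dries first. Return to your original enzyme loading and inlet temperature too, since more enzyme and slower drying both favour reaction.

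To check, extract fresh powder directly into an alliinase inhibitor, such as 10 mM carboxymethoxylamine, and measure alliin by HPLC against your separately dried blend. A quarter missing would explain the gap. More quickly, add alliin to a solution that has plateaued. Renewed allicin production shows that substrate ran out.

If swapping isn't enough, move the alliin feed to about pH 3 with dilute citric acid, where alliinase is barely active. Acid can also damage it permanently, so check recovered activity and dissolve in pH 6.5 buffer. A gentler option is to chill both feeds and raise the maltodextrin to 15 to 20% so the droplets solidify sooner.

If the gap persists, blend the separately dried powders, which you know works. If you need both in one particle, try suspending dried enzyme particles in an ethanolic coating feed with fine alliin, using a dryer with an inert loop.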